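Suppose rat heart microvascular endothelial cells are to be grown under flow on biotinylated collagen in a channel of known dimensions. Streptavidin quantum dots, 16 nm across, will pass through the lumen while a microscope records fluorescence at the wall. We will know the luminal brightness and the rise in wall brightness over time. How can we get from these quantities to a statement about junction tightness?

Start with what the camera counts. If tracer at concentration C crosses area A with permeability P and is all captured, the deposit grows at PAC. With brightness k per molecule, the slope is S = kPAC. The corresponding luminal volume V has intensity L = kCV. Eliminating kC gives:

P = (S/L) × (V/A).

Reading P as junctional permeability assumes that the accumulating tracer went between cells. Yet anything carried through cells, stuck on them or held inside also contributes to S. In this preparation, dots give roughly quadruple the baseline value of the smaller avidin. Which contribution explains that excess remains open, but dot slopes cannot simply be read as leak.

Junctions therefore need a tracer whose deposits follow them. Take FITC-avidin, with phycoerythrin-NeutrAvidin as an optional larger probe. The equation requires constant k and continuing capture, so verify linearity and spare binding capacity without cells. Obtain L by perfusing each tracer alone at 0.09 µM in Ringer's with 1% albumin. Obtain S by imaging during brief tracer-free flushes, every 2 minutes for 20 minutes.

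Next apply 10 nM platelet-activating factor and superimpose cell outlines. Previously faint protein deposits should emerge, avidin along junctions and the larger probe at three-cell corners, while dots lie over cell bodies.

To isolate dots that crossed, expose an unstimulated monolayer, rinse with excess biotin, image, detach intact cells without protease, and reimage with dot-free background subtracted. Staining must show no membranes and a preserved coating, and dots in a cell-free biotinylated channel must survive identical treatment. Calculate crossing only from what remains beneath the former cells, which supports passage but proves no route.

The algebra does not guarantee success. This protocol is practical, but it has not been proven superior to others. Base the junction verdict on protein rates and border deposits, and present dots separately as apparent permeability.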